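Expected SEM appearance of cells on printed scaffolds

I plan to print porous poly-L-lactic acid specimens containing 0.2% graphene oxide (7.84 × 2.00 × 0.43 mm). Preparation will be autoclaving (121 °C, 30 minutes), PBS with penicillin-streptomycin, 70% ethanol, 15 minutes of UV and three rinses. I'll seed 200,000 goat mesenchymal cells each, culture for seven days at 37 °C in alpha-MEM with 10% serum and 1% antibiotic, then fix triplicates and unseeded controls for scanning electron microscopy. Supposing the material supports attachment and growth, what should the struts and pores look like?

The struts should carry flattened, spindle-shaped or polygonal cells, anchored by fine filopodia and merging into patches or continuous sheets by day seven. Cells should line the pore walls, stretch across corners and bridge the narrower openings, while larger pores will probably stay open in the centre. Some fibrous matrix may be visible. Unseeded controls should show bare struts, printing texture and open pores.

Coverage should be extensive because 200,000 cells is a generous load for a footprint of about 16 mm², even if only a fraction attach. Adsorbed serum proteins let them spread, often along the printing ridges, and the seeded face will usually be the most densely covered. Small cracks in the sheets commonly arise during drying.

Microbes sheltering in the pores would have to survive the autoclave to alter this picture. A specimen only 0.43 mm thick heats through within seconds, and steam enters its open pores, so 30 minutes at 121 °C is ample for contamination from printing and handling. You can read spread cells and bridged pores as evidence of attachment and colonisation.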